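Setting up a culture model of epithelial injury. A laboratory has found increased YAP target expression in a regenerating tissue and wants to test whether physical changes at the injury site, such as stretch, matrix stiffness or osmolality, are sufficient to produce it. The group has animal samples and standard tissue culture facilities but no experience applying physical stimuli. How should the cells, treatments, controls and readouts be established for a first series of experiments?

I would start with one epithelial line and test each stimulus separately, beginning with osmolality because it needs no equipment. Choose a line matching your tissue, or MCF10A as a well characterized mechanosensitive model. First find a density at which YAP is mostly cytoplasmic, leaving room for activation, then keep density, serum and feeding times constant.

- For osmolality, add 50, 100 or 200 mM sorbitol, with a matched medium addition and equiosmolar NaCl as controls. Around 100 mM can lower inhibitory YAP phosphorylation, while 200 mM or more tends to raise it. This reversal may not hold in every line, so blot phospho-Ser127 and total YAP at 20 minutes, including 400 mM for contrast.
- For stiffness, buy identically collagen-coated hydrogels of about 1, 10 and 40 kPa, and culture subconfluent cells for 24 to 48 hours.
- For stretch, borrow a device and apply 10 to 15% static strain to confluent monolayers, alongside unstretched membranes.

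For acute treatments, measure nuclear-to-cytoplasmic YAP at 30 minutes, 2 hours and 6 hours, and CCN1, CCN2 and ANKRD1 by qPCR at 2 and 6 hours. Take the same readouts from gels at harvest. Run three independent experiments, checking viability and including a LATS inhibitor as a positive control. Confirm hits with YAP/TAZ knockdown.

Use the animal samples to locate nuclear YAP and, where possible, measure osmolality and fresh tissue stiffness, since sufficiency is only convincing at realistic doses. Each mOsm/kg above uninjured tissue corresponds to about 1 mM added sorbitol. Then repeat your best condition in primary cells or organoids.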